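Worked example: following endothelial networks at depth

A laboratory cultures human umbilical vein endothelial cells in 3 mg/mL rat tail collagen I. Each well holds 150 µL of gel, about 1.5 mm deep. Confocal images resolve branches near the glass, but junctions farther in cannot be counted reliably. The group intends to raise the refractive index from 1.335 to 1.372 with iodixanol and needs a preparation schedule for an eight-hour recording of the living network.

The concentration comes from n = 1.335 + 0.0016 × percent w/v, which gives about 23%. The more consequential choice is when to add it. Collagen solidifies by building fibrils, and iodixanol can halt that process at only 3%. Although collagen recovers once the additive is taken away, a casting solution containing 23% is unlikely ever to support a network. The schedule therefore separates casting from optical adjustment.

1. **Validate the material.** Knowledge of this inhibition is sparse and comes from bovine collagen. Neither rat tail collagen nor the response of mature fibrils has been established. Prepare cell-free wells with no iodixanol, with iodixanol after setting, and with iodixanol from the start. Use tilting or rheometry to compare them, because transparency cannot distinguish a matched gel from a liquid. If only the last fails, suspect iodixanol. Require the soaked well to survive the soak plus eight hours.
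2. **Cast the cultures.** Neutralize ice-cold collagen at 1x salt and add cells in their usual medium. Allow 30–60 minutes at 37°C for a cloudy gel that holds on tilting, then culture until networks form.
3. **Soak on the recording day.** Add isotonic 23% iodixanol medium. Diffusion takes an estimated hour at 1 mm and scales with thickness squared, so allow a little over two hours here.
4. **Renew the overlay two or three times.** A single 450 µL addition to a 150 µL gel would level out near 17%, well short of the target.
5. **Tune and record.** Check the index by refractometry, adjust for crisp deep junctions, and keep that medium in place. Verify survival and spreading against unsoaked wells.

A design requiring iodixanol during solidification would need covalent crosslinking, such as photocuring norbornene-modified collagen with thiolated gelatin. Its stiffness and fibrillar structure would then need separate assessment.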